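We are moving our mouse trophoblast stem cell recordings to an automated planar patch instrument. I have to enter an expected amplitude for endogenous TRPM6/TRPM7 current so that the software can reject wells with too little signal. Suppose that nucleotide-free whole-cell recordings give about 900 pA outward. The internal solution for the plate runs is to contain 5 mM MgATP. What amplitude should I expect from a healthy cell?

My starting estimate is about 280 pA. Carrying over 900 pA would treat the native channels like heteromers overexpressed in HEK 293 cells, which are insensitive to MgATP. That would be about threefold too high, and the software could discard good wells. In trophoblast stem cells, TRPM6 gives only partial protection, with an IC50 near 3.2 mM against 1.5 mM without it. A chip dialyses the cell with internal solution just as a pipette does, so I need the same allowance.

First, I'll calculate the fraction remaining as 1 / (1 + ([MgATP]/3.2)^1.8), with MgATP in mM. This assumes complete block at saturation and gives about 0.31 at 5 mM.

Second, I'll prepare the solution to which that curve applies: 120 mM Cs-glutamate, 8 mM NaCl, 10 mM HEPES and 2.7 mM EDTA at pH 7.2. I'll make versions with 0 and 5 mM MgATP, calculating the concentration in WebMaxC.

Third, I'll interleave a few wells of each from one cell suspension, with the amplitude filter off. I'll read outward current at +80 mV after 400 seconds and divide the mean current density with MgATP by the mean without it.

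Fourth, I'll judge the ratio. About 30% means that the estimate suits our instrument. About 10% would resemble cells lacking TRPM6, without proving it absent. Anything far from 30%, in either direction, calls for a titration and my own fit.

Fifth, to see how much inhibition free Mg2+ causes alone, I'll add nucleotide-free wells with free Mg2+ matched to the 5 mM solution.

Finally, if the plate runs need a different chelator or constant free Mg2+, I'll repeat the check under those conditions. I'll pencil in 280 pA today, then set the rejection threshold and the number of wells from recordings in the final internal solution.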